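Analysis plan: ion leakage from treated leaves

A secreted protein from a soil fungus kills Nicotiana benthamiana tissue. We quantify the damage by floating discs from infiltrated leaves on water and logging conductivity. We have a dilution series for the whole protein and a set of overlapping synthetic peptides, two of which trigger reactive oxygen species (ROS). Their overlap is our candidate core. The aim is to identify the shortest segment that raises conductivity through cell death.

Leakage will be mapped with segments fused behind a His tag and maltose-binding protein (MBP). A free peptide can trigger ROS without killing even when the same segment kills as a fusion, so flat conductivity after peptide treatment cannot exclude a sequence. Peptides will define the ROS boundary.

We will express the core, a version with four native residues added on each side, and stepwise truncations in E. coli, then purify them on nickel resin without removing MBP. All will be infiltrated at 1 µM, provided this is well above the whole protein's half-maximal concentration. Each leaf will also receive identically purified MBP and the full-length fusion. Sampling will cover days two to five in three independent experiments.

A segment will count as inactive at this dose only if its mass confirms an intact insert and its leakage repeatedly matches MBP while a longer fusion kills.

Because evidence for the format effect comes from one protein family, we will compare the free and fused core directly. Each minimum will be reported with its readout, format and dose.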